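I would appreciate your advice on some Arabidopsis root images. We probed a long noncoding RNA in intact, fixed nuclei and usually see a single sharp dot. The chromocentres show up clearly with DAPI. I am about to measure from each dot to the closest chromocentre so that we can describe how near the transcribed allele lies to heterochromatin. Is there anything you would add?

Add a label for the gene itself, because even a sharp RNA dot can sit far from both alleles. Detect the RNA with a biotinylated probe and tyramide, then denature and perform DNA FISH in another colour. In nuclei showing both copies, measure the 3D distance from dot to nearest copy against a cutoff set by your resolution. If they consistently adjoin, measure to chromocentres from the tagged DNA signal. If many lie apart, drop this RNA as an allele marker. Until then, describe only the RNA's position and call the allele's undetermined.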